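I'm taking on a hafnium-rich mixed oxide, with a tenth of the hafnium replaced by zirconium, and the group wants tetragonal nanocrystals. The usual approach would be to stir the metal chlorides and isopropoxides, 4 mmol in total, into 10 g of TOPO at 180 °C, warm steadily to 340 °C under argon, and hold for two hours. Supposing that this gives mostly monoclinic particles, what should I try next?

I'd be tempted to adjust the composition or the final temperature, but both changes leave the reactants sitting through a long warm-up. If nucleation starts partway through such a schedule, the crystals may be committed to a structure before they ever see the conditions I chose.

Pure HfO2 made from these precursors behaves as though that happens. Ramping to 340 °C gives monoclinic rods, probably because growth begun at lower temperatures favors one axis. My mixture is mostly hafnium, so I suspect the same, and could abandon a perfectly workable composition. Zirconium may shift the behavior, though, and only an experiment will tell.

For undoped hafnia, the answer is to drop the premixed solids into TOPO already at 340–390 °C, which yields tetragonal dots. I'll try that next, with the composition and hold unchanged. I'll mix all the powders in the glovebox, take the TOPO alone to 340 °C, and add them at once under an argon counterflow, stirring fast behind a shield in the hood. If my suspicion is right, diffraction should lose its monoclinic peaks and TEM should show nearly round particles. Then I can test 390 °C, which in pure hafnia retains the phase and gives slightly smaller dots.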